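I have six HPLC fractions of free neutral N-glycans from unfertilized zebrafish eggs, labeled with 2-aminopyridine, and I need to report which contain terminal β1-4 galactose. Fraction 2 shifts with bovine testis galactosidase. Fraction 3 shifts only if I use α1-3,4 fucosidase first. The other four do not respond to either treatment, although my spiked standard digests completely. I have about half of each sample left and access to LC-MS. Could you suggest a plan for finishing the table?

Do not score the four unchanged fractions as negative. Zebrafish egg antennae can carry an extra β1-4 galactose on the galactose of Lewis x. This cap resists bovine testis galactosidase and also blocks the fucosidase, so a fully capped glycan survives both of your treatments. Your spike only shows cleavage of galactose from GlcNAc.

1. Assign every peak a composition by LC-MS, using [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076.
2. Flag hexoses beyond three core mannoses and one galactose per antenna. Free egg glycans often have one core GlcNAc, so Hex5HexNAc3dHex2, calculated at 1808.69, fits two Lewis x antennae. Ions at 1970.75 or 2132.80 would suggest one or two caps, although extra mannose or different branching could explain them.
3. Digest aliquots with a β1-4-specific galactosidase beside inactive-enzyme controls. Include fraction 2, since bovine enzyme sensitivity also fits β1-3. Test the enzyme on a known Galβ1-4Gal glycan before believing a negative. The *Streptococcus pneumoniae* enzyme may cleave the cap, but that needs verifying.
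4. Give resistant peaks fucosidase and then galactosidase. Losses of 146 and then 162 Da support uncapped, fucosylated antennae, as you might expect in fraction 3.
5. Run MS/MS on remaining peaks and partial products. A Hex2HexNAc1dHex1 antenna fragment supports a cap without proving linkage. If you have an enzyme validated on the cap, apply it, then fucosidase, then galactosidase again, checking each loss. Otherwise, use authentic standards, or methylation analysis and NMR.

Enter "present" where linkage-specific digestion or independent structural evidence shows terminal β1-4 galactose. Enter "absent" only where composition, structural analysis, or digests validated on both capped and fucosylated antennae exclude it for every peak. Everything else is "resistant, unresolved." The two resistances are qualitative observations, so they cannot predict how many of your fractions will change category.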